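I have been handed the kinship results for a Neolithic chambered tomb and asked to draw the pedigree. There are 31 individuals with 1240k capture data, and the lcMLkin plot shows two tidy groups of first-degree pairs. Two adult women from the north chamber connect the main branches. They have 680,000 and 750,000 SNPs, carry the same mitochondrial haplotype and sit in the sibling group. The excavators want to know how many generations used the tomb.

These data arise from sparse, damaged reads, from which lcMLkin estimates k0, the genome fraction with no allele identical by descent. Inheritance makes that zero for mother and daughter and about 0.25 for sisters. But the estimate can run high enough to put a mother and daughter among the siblings, even above 500,000 SNPs. How often and why are unsettled, so tidy groups are not enough. I will check every first-degree pair along the chromosomes before drawing anything.

1. Where both people exceed about 500,000 SNPs, I will impute each separately with GLIMPSE and run ancIBD. For all pairs, I will plot the count of segments over 12 cM against their total length. A parent and child share almost all the autosomes in a few very long pieces, while siblings share about three quarters in more pieces.

2. I will plot pseudo-haploid mismatches divided by overlapping SNPs along each chromosome. With b as the tomb's unrelated average, both relationships average 0.75b. A mother and daughter stay there throughout, while sisters have long stretches at b, 0.75b and 0.5b.

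3. I will start at 1 Mb and widen the windows until sqrt(p(1−p)/n), for mismatch rate p and n SNPs, is well below 0.25b. Secure pairs of both types at similar coverage will be my references.

4. If the two checks agree, I will follow them over k0. If they conflict or are too noisy, I will write "first degree, type unresolved".

5. Sisters go in one generation, and a mother and daughter in two. Barring inbreeding, only the daughter will be related to her father's family. Adult ages at death cannot give the direction, so without informative relatives I will leave it open.

Finally, I will test the tree against everyone's pairwise sharing and inspect runs of homozygosity, since close inbreeding would alter these expectations.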